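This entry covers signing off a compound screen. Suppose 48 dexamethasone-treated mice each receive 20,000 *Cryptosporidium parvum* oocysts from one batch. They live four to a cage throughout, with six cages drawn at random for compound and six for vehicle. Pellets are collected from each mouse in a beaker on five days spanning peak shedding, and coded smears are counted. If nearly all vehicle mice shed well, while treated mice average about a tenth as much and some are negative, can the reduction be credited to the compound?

Low counts and negative smears can mislead in this model when mice are housed singly, because isolated animals shed less often and much less heavily even without treatment. These mice live in fours in both arms, and the controls shed well. A short stay in a collection beaker is an ordinary way to sample grouped mice. Read the screen in the usual way.

1. Finish all counting before breaking the code. This keeps knowledge of the treatment from influencing decisions about faint or doubtful oocysts.
2. Average the five counts for each mouse, including zeros. Repeated samples give a steadier value than one smear, and dropping negatives would hide part of the response.
3. Average the four mouse values in each cage. Treatment was assigned by cage and cagemates are not independent, so each arm has six replicates.
4. Plot all twelve cage means with the mouse values beside them. Wide differences among cagemates are normal and do not justify exclusions. The plot shows whether the reduction runs across the treated cages or depends on one unusual cage.
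5. Compare the two sets of cage means with the test chosen in advance, such as a t test on log-transformed means when all are above zero. A model of individual values with a random cage effect is also suitable, since it respects the same grouping.
6. Give the ratio of treated to control shedding with its confidence interval. Readers need the size of the effect and its precision to judge whether to pursue the compound.
7. Describe negative animals as having no oocysts detected. A smear can miss light shedding, so a negative does not establish cure.

If the interval excludes no effect, sign off the screen with the conclusion that the compound reduced oocyst shedding by about tenfold.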